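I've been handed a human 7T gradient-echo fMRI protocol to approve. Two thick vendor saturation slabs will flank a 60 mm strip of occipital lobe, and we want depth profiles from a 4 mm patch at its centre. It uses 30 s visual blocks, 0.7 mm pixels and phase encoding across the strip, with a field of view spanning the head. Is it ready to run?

Big slabs around a small target remind me of line scanning. Thick bands have sloping edges, so more tissue survives than the console shows. There, a 4 mm gap can mean a line of 7–9 mm or worse, and I'd be trading centre signal for overlap, or adding thin, sharp inner bands.

But that surplus contaminates a profile only if the acquisition sums across the strip or folds it in. This one encodes that direction over the entire head. Whatever survives under a slab appears in its own pixels, and nothing wraps. My patch is also nearly 30 mm from either edge, with its width set by the pixels I select. I have no gap to calibrate. I'll approve the protocol as written and draw the patch on the images as usual.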